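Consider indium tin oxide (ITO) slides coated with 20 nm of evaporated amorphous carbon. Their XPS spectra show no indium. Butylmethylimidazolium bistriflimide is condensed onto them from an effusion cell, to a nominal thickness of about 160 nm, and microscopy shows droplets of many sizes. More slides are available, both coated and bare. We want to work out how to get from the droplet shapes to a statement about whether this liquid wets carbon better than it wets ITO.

Begin with the amount delivered. One ion pair occupies a volume M/(N_A ρ), with M the molar mass, N_A Avogadro's constant, and ρ the density. A monolayer is therefore h = [M/(N_A ρ)]^(1/3) thick, nearly 0.8 nm, and 160 nm is about 200 monolayers.

That much liquid can displace or lift carbon this thin. Each droplet thus belongs to one of two populations, on surviving carbon or on altered ground. If a fraction f belongs to the second, the mean angle is

θ_mean = (1 − f)θ_carbon + fθ_altered.

Reading θ_mean as θ_carbon assumes f = 0. The XPS spectra cannot establish this, because they predate the liquid. Replication cannot help either, because replicates undergo the same change. The error probably makes carbon look more like ITO, and less wettable than it is, but its size is unknown. We must therefore find samples where the coating survived, which leads to these steps.

1. Since damage depends on dose, prepare 25, 50, 100, 150, and 200 monolayers. Dose separate bare ITO alongside, and keep both surfaces undosed as references.

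2. Since damage uncovers the support, examine gaps and pinholes by SEM at 20,000–100,000× before fitting anything. Look for ITO grains, retracted carbon, and tiny droplets among large ones.

3. Since those signs are qualitative, seek AFM steps near 20 nm. Returning indium in XPS supports damage, but liquid can mask that signal.

4. Discard damaged areas and coating edges, where liquid can creep underneath. Adjacent bare ITO may carry enlarged droplets and is a poor control.

5. Compare the surfaces at one dose below the onset of damage, probably 50–100 monolayers. If none survives, label the angles as apparent values on an altered surface and dose lower.

6. Interpret that comparison alongside roughness and the whole series. Coating can roughen the surface, and droplets emerging from a continuous film may sit on a wetting layer, so they need not signal weak attraction.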